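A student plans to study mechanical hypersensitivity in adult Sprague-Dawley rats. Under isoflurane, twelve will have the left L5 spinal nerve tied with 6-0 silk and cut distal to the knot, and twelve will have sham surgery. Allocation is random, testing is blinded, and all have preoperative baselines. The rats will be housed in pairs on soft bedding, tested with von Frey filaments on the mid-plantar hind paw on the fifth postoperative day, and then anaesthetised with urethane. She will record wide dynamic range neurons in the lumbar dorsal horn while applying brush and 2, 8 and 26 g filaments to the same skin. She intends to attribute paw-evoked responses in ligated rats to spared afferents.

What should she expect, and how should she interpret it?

By day five, ligated rats will probably withdraw from much lighter filaments than at baseline, while shams should change little. The mid-plantar skin retains substantial L4 innervation, so responsive wide dynamic range neurons should be available. Some may show more spontaneous firing, stronger responses to brush and light filaments, or afterdischarges, although this is less certain than the behavioural change.

Attributing paw-evoked responses to spared afferents is sound. The cut disconnects L5 axons from the skin, and five days is far too short for regeneration to the paw. Injured L5 neurons can still fire ectopically and sensitise the cord, but they cannot report a filament touching the foot. Surgical exposure, housing and urethane are shared with the shams, so they are unlikely to create a group difference, though anaesthesia could blunt one.

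The main interpretive risk is that sham neurons receive paw input through both L4 and L5, whereas neurons in ligated rats have lost the L5 contribution. Cells that depended mostly on L5 may also drop out of a sample found by touching the paw. Unchanged or even smaller evoked responses could therefore coexist with amplification of the remaining input and with clear behavioural hypersensitivity. Larger responses would suggest amplification, without showing whether it arose in the spared fibres or in the cord.

She should proceed as planned and describe the responses as carried by spared afferents, predominantly L4. That conclusion identifies the route from the skin and leaves the source of the hypersensitivity open.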